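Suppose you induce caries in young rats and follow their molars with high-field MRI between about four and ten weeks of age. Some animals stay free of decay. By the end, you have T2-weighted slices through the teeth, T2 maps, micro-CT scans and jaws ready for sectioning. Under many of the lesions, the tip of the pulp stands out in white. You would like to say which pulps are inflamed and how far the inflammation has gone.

A quick report would call those white tips edema, and by the same rule it would diagnose pulpitis in nearly every healthy molar you scanned. Sound pulp horns in these rats are routinely bright without any inflammatory cells. Under moderate caries, where such cells are sparse, the horn looks much the same. It cannot rule early pulpitis in or out.

Nor should you expect the peak to climb as disease advances. What grows is the bright area. Then, at pulp exposure, the worst tissue turns dark. Comparing the horn with deeper pulp will not rescue you, since the horn starts brighter and deeper pulp may itself be inflamed.

So begin with micro-CT, and sort lesions by whether they reach middle-third dentin, inner-third dentin or pulp. Treat scans before six weeks separately, as the apices may be open. Learn the normal outline of horn brightness from sound teeth of matching age.

Now comes the step that matters most. Follow the signal through neighboring slices. If brightness stays in the horn, write "indistinguishable from normal." If it extends through the coronal pulp, suspect spreading inflammation. If a dark patch surrounds an exposure, suspect severe inflammation, and never call it recovery.

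For a number, divide the maximum pulp intensity just beneath the lesion by the maximum in deep masseter on that slice. Maxima resist stray dentin, and a small region keeps bright neighbors from hiding a dark patch. Check on your T2 maps that the muscle is stable across animals and ages. You can also try the fraction of coronal pulp above a muscle-normalized threshold set from controls, although that measure is unvalidated.

Finally, confirm that held-out sound teeth read negative, and compare your readings with CD43 and CD68 staining. The evidence is thin and limited to rats, and early pulpitis still needs histology.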